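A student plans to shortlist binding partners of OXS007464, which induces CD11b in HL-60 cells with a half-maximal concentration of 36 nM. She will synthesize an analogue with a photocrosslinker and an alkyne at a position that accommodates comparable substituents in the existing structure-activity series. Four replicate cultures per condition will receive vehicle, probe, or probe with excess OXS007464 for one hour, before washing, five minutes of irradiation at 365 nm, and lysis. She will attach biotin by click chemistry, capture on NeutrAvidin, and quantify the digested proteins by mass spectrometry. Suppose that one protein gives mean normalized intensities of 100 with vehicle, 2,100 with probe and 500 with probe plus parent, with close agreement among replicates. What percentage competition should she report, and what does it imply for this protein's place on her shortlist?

The vehicle signal of 100 is background capture and should be subtracted from both probe conditions. Probe-dependent signal then falls from 2,000 to 400, so she should report 80% competition, compared with 76% uncorrected.

Could the added crosslinker and alkyne have created binding that the parent lacks? That is unlikely here, because the position tolerates similar groups and unmodified OXS007464 itself blocks most of the labelling. The remaining 20% is unsurprising when a reversible competitor opposes covalent capture.

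With 21-fold enrichment over vehicle, strong competition and consistent replicates, this protein belongs high on her shortlist as a candidate specific binder. Whether it mediates CD11b induction is the question for follow-up.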